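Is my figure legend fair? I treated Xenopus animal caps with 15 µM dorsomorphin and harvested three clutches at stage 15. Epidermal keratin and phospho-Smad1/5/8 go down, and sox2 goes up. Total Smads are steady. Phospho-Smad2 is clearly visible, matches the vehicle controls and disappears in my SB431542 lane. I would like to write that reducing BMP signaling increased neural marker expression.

BMP inhibitors can also suppress Activin/Nodal–Smad2, and losing both pathways pushes caps toward retina. Truncated type II receptor can do so before fully blocking BMP, so falling phospho-Smad2 limits the usable dose, sometimes leaving none.

Your phospho-Smad2 is measurable and unchanged, so that problem is absent. Keep your dose and legend. Selectivity differs between labs, so check each clutch's bands when assembling the figure.

Anyone pursuing retina outside frog caps should test with and without Activin/Nodal inhibition, as extended dual blockade can dampen eye-field genes in adherent human embryonic stem cells.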